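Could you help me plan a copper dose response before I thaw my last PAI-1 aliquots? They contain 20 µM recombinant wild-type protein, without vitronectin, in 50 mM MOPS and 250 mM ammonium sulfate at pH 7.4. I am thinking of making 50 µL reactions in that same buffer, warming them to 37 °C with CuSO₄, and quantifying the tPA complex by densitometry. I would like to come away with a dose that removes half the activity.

Change the reaction buffer before you spend those aliquots. At your present salt level, copper inactivation is so suppressed that even 1 mM will not halve activity in 30 minutes. Aim for a final 100 mM ammonium sulfate.

1. Prepare 50 mM MOPS with 62.5 mM ammonium sulfate. Mixing 40 µL of this with 10 µL of stock gives 4 µM PAI-1 and 100 mM salt.
2. Put CuSO₄ in that diluent at 1.25 times the intended dose, covering zero and 5–1000 µM final. Return each solution to pH 7.4 with NaOH.
3. Start with just 0, 20, 150 and 1000 µM, alongside matching reactions in storage buffer. Dilution probably restores sensitivity, but whether it does so at once is unproven. If neither set responds, check for chelators from purification.
4. Incubate for precisely 30 minutes at 37 °C, add equimolar tPA and run the gel.
5. Express background-corrected bands relative to the warmed copper-free reaction, which will itself lose roughly a quarter of its activity.

If the diluted set responds, complete the low-salt series and take its 50% point as your dose, expecting something near 150 µM.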